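A setting shared by unlike candidates favours the one whose optimum lies nearest to it. Programs that reconstruct transcripts from sequencing reads illustrate this. Minimal cleaning of the reads works well for Trinity, but costs SOAPdenovo-Trans many genes, probably because it copes less well with the errors left behind.

Comparisons of real and simulated navigation neurons behave similarly. Their joint activity traces a doughnut shape, whose clarity depends on which moments are analysed. Sampling peak activity flatters the recordings, while random sampling flatters simulations that lack oscillations. The mechanisms are unrelated, but in both cases an apparently neutral choice takes sides.

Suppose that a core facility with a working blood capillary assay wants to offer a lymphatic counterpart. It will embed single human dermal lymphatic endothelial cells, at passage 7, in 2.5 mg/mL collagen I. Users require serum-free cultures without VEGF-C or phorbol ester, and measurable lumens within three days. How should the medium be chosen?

Extending a working method to a second subject encourages reuse of its settings, although they were selected for the first subject's needs. The blood assay's IL-3, SCF, SDF-1α, FGF-2 and insulin would be the equivalent of the cleaning or sampling rule. Given only these, lymphatic cells form mostly cords that appear to dismantle themselves, and the facility might judge its specification impossible.

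Unlike the computing cases, this one offers no second pass over the same data, and the correction belongs at the start of culture. It consists of drugs chosen to oppose regression, a suspected but unproven cause of the failure.

Retain the five factors. Add 10 µM forskolin and 100 µM IBMX to raise cyclic AMP, 10 µM SB239063 to inhibit p38, and 10 µM tubacin to inhibit HDAC6. Feed after 30 minutes of polymerization, and replace the complete medium at 48 hours. Fix at 72 hours, expecting branched networks, and confirm their lumens in CD31-stained confocal cross-sections.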